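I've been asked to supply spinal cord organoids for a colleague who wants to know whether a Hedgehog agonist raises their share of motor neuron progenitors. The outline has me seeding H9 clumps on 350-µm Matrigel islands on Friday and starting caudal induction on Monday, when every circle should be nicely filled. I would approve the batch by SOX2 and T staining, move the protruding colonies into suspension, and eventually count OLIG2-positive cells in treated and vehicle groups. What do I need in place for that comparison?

Those filled circles on Monday are what I have to change. Islands that are full at induction mostly become domes, and the whole comparison depends on having protruding colonies to pick. My batch check wouldn't warn me, either, because dense colonies usually still have SOX2 in the middle and T around the outside. I'll drop the weekend of growth and work as follows.

1. On Monday I'll seed aggregates on the 350-µm islands, at about 250,000 cells per well of a 12-well plate.
2. On Tuesday morning I'll feed with mTeSR1 and look at coverage. I want bare matrix still visible that afternoon. Half covered or more is workable, although half isn't an established minimum or optimum.
3. That afternoon I'll switch to neural induction medium, made of DMEM/F12 with 1% N2, 2% B27, 1% nonessential amino acids, 1% penicillin and 0.1% 2-mercaptoethanol supplement. I'll include 10 µM SB431542 and 3 µM CHIR99021 for three days, with daily changes.
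4. On Friday I'll take confocal side views. A local rise from a flat base counts as a protrusion, and a curve spanning the colony counts as a dome. Taking bells and rings together, I can expect over nine in ten to protrude. Staining from a spare well gets its own column in my records.
5. I'll ease the protruding colonies off without enzymes and give each its own low-attachment well, for six days in neural induction medium with 20 ng/mL bFGF. These will supply both the agonist and vehicle groups.

I'll also photograph the islands just before induction, so that I can look back at coverage if domes appear. Should the islands prove to have been full, my first adjustment will be fewer cells or an earlier start.

I'm moving seeding to Monday, inducing on Tuesday, and booking the confocal for Friday.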